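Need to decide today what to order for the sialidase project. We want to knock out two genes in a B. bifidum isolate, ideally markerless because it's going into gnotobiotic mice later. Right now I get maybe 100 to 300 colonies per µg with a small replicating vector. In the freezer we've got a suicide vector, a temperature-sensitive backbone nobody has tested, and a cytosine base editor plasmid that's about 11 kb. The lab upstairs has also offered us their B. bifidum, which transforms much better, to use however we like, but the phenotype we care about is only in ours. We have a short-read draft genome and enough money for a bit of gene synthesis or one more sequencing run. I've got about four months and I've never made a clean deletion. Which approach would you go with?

I'd use the base editor to put early stop codons in both genes, and spend the money on PacBio or nanopore sequencing of your isolate with methylation calling. Restriction is your likeliest obstacle, and the motifs tell you what to remove or protect. Your efficiency is too low for a suicide vector, whereas editing needs only a few transformants.

Order oligos today for two or three guides per gene, placing stops upstream of the catalytic domains. Validate them in the upstairs strain where targets match, but use it as a plasmid source only if its DNA beats unmethylated DNA in your isolate. Methylation differs within a species, and a mismatched pattern can be worse than none.

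This week, try the editor from dam/dcm-deficient E. coli and test the temperature-sensitive backbone. If editing hasn't worked by week six, use that backbone, if it cures, for deletions with 1 kb arms.

Before the mice, cure the plasmid, confirm lost activity and resequence for off-target edits.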